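Read quickly, a smaller urine volume after a concentrated milk drink means better rehydration. I nearly accepted that today. But unabsorbed carbohydrate holds water in the bowel, and intake minus urine books that water as retained. Counting stool can erase the drink's apparent advantage.

My other reading was on hydroponics, where manganese missing from solution gets booked as plant uptake. Much of it isn't in the plants at all, and may have precipitated or been oxidized by microbes. Both accounts put several things under one heading, which then looks too large.

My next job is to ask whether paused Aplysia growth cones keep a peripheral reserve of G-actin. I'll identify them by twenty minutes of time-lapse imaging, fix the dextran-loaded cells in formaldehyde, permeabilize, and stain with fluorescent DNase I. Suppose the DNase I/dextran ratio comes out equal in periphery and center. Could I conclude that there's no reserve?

I'd be putting a whole signal under one heading too, and an uneven surplus can cancel a real difference. My two regions are the two drinks. The stool water, or the stray manganese, is probe bound to filament pointed ends and mitochondria. Neither analogy tells me which region gains more. What little is known in Aplysia says the center, where mitochondria bind DNase I while excluding dextran. A flat ratio could thus conceal a reserve, since peripheral enrichment is probably understated, though I must check that in paused cones.

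I'll extract about twelve paused sister cones alive for 3–5 minutes, using 1% Triton X-100 in osmotically matched stabilizing buffer with 10 µM each of phalloidin and taxol. Then I'll wash, fix, and stain and image them like the rest. Each region's residual fraction, f, is its mean extracted DNase I signal over its mean fixed-first signal. A higher central f would point to hidden enrichment. I can estimate it by multiplying each ratio by (1 − f), but that correction is unvalidated, so I'll report f and the uncorrected ratios too.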